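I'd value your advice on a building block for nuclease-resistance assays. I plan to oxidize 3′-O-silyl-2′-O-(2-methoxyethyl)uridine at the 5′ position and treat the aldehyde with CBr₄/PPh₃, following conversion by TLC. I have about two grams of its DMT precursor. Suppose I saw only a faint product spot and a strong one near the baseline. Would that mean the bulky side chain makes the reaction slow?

Run a small paired trial, with and without an N3-benzoyl group, before committing your two grams. The plate alone wouldn't show slowness. Unprotected 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine give very little olefin and a highly polar compound that heat and time don't convert, probably through a side reaction of the uracil. An N3-benzoyl route gives about 50–55% over oxidation and olefination with those two. For your analogue, both the risk and the remedy need checking.

Benzoylate a little DMT precursor with benzoyl chloride and diisopropylethylamine in pyridine, then detritylate. Take about 0.1 mmol each of that alcohol and the N3-H alcohol. Oxidize both with IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C, behind a shield. Cool, filter and co-evaporate with anhydrous acetonitrile. Add each dropwise at 0 °C to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane, then allow two hours at room temperature. Check crude NMR or LC-MS after each reaction.

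If both fail, examine the oxidation, moisture, reagents and substrate. If both work, omit protection. If only the benzoyl compound works, protect the whole batch.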